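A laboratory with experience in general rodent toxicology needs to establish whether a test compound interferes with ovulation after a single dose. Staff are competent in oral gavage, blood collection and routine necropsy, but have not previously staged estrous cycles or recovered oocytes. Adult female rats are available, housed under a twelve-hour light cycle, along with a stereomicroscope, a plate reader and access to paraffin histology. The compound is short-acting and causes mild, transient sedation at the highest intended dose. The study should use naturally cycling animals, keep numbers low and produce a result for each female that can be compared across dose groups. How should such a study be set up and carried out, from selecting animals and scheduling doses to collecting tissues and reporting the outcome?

Give the dose on proestrus, just before the LH surge is triggered, and count oviductal oocytes the next morning. This gives one directly comparable number per female.

- Train first on a few untreated rats, until staff reliably recover about 10 to 16 oocytes from each.
- Take saline vaginal lavages every morning for two weeks and select females with at least two consecutive four-day cycles. Proestrus shows mainly round nucleated cells, estrus cornified cells and diestrus leukocytes. Screen about a third more animals than needed.
- Randomize to vehicle and three doses as females reach proestrus. Six to eight per group will detect a large effect.
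- With lights on from 06:00 to 18:00, gavage at about 12:00 to 13:00, adjusting so that exposure covers the critical period, roughly 13:00 to 16:00. A short-acting compound given in the morning could be falsely negative.
- Collect small tail samples at about 16:00, 18:00 and 20:00, and freeze plasma for LH ELISA if counts fall.
- Necropsy at 08:00 to 10:00 the next day. Place each oviduct in saline, tear the swollen ampulla under the stereomicroscope and disperse the cumulus with hyaluronidase at about 0.3 to 1 mg/mL. Count blind to treatment, flush apparently empty oviducts and fix both ovaries.

Report individual counts, including zeros, and the proportion ovulating, alongside sedation scores. Compare counts with a rank-based trend test and proportions with an exact test.

Sedation matters because centrally acting drugs, classically pentobarbital, can postpone the surge by a day. If ovulation is blocked, examine a satellite group one morning later to distinguish delay from sustained inhibition. An effect at nonsedating doses is stronger evidence of specificity.

An absent surge suggests a central or pituitary action, which rescue with hCG would support. Normal LH with oocytes retained in luteinizing follicles on serial sections points to the ovary. Before concluding that there is no effect, add an evening-dosed group, because the compound may clear well before follicles rupture overnight.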